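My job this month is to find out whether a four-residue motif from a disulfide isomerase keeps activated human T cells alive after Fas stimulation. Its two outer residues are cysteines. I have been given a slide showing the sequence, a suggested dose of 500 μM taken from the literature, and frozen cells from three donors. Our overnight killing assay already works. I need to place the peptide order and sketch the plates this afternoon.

Most people would copy the letters into an order form and try 500 μM against the stimulus. That would get me free ends by default, and I should expect such a peptide to damage the cells by itself and rescue few or none. Terminal cysteines can be protective in a capped peptide and harmful in an uncapped one. Fresh solutions, extra purification and counterion exchange would leave those ends unchanged.

So I need the full methods behind the slide. I will request N-acetylation and C-amidation for everything, which also better resembles a stretch inside the protein. On delivery I want to see Ac- and -NH2 on the certificate, since H- and -OH would mean free ends.

The capped material should work better reduced. I will incubate it with dithiothreitol at 37°C for half an hour, at no less than one equivalent per disulfide. Ellman's reagent will tell me whether that is enough, once I account for the reductant's own color yield. Controls get matching carryover.

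My first plate will have peptide alone, spanning 10 to 600 μM, with the real assay's medium, density and timing. Viability is 100 × (treated − blank)/(untreated − blank), and anything much below 90% rules that dose out. I would like a little uncapped peptide for comparison, because the warning rests on slim evidence and nobody knows which end matters. If I see toxicity, catalase will test whether peroxide is responsible.

On the second plate, peptide and Fas stimulus go in together. A version with serines replacing the cysteines will test the need for thiols, but healthy cells in those wells cannot vouch for my actual peptide. I will read both ATP and dye exclusion, since membranes can stay intact in cells that are merely dying later.

Whatever dose works belongs to this system. Another cell type or death pathway will need its own titration.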